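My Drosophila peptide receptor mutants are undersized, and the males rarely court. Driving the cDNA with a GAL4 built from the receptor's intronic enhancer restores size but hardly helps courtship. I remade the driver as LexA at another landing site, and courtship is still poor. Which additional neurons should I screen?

Screening more neurons is customary, but it assumes your drivers are harmless. Their shared enhancer fragment could itself suppress courtship while allowing size to recover. First assay each driver without effector in otherwise normal males, at rescue copy number, against matched driver-free males. If courtship drops, your failed rescues say nothing about location. Repeat the rescue using an unrelated enhancer that covers the same neurons and is harmless alone, leaving both old constructs out. If the original drivers leave courtship intact, your screen becomes reasonable.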